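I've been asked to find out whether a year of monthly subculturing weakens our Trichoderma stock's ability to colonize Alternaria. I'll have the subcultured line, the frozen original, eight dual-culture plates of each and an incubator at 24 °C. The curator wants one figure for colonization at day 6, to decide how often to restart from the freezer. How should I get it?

The easy figure would be the fraction of the host that looks overgrown. But that describes how far something reaches, and I'm being asked how much of it there is. A layer can lose much of its substance without shrinking at the edges, and whatever lies beneath the top goes unseen altogether.

Here the subcultured line might cross the Alternaria as widely as ever while making a sparser mat. Trichoderma can also travel under a colony, depending on the host. With coverage alone I could report no deterioration, and we'd keep using a weakened stock.

So my figure will be Trichoderma DNA copies per colony. I'll take pictures for the record, then collect all mycelium inside the Alternaria outline, including the overgrowth and the layer touching the agar. Each harvest gets weighed, frozen and homogenized before I extract a weighed portion. I'll use absolute qPCR with specific primers for a single-copy target, confirming that Alternaria alone gives no signal. After scaling for dilution, elution volume and the fraction extracted, I'll report the fold difference between the lines.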